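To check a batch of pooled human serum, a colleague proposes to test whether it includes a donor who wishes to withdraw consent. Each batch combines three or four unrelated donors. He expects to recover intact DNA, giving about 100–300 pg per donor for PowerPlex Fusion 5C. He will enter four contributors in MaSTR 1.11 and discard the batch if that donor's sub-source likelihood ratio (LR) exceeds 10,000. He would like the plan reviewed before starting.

This plan could condemn a batch that contains nothing from the donor. When three people are modelled as four, the Simple LR, which MaSTR labels "sub-source", gives non-contributors anything from roughly ten thousand to tens of billions. His threshold offers almost no protection. The plan should be revised as follows.

1. Base the decision on the Overall LR, labelled "sub-sub-source". This is the change that matters most. Overall fixes the person in one position throughout the profile and averages the resulting LRs over positions. With one contributor too many, it leaves non-contributors at about 1 or less and still strongly supports real donors.

2. Check the setup on a serum pool of known membership. Run it at the true count and one above, recording both LRs for members and several outsiders. This is especially useful if the DNA proves scarcer or more degraded than expected, where the behaviour of the two LRs is uncertain.

3. Compare many simulated non-contributors under each count. For a calibrated LR, the chance of reaching x or more is at most 1/x.

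4. Act on the check. If both LRs lift outsiders well above 1, investigate the model. If neither does, verify the version's definitions and try further pools. If Simple alone does, proceed with Overall.

5. Run the questioned batch as three and as four, allowing about 3–30 minutes for the additional run. Three alone is unsafe, because if four people are present and none is known, Overall will falsely exclude most equal or minor donors. This step exposes dependence on the count, although it is not known to make calls on unknown pools more accurate.

He should apply his threshold to Overall and report both runs. If they lead to different conclusions, he should say so and hold the batch until its membership is resolved.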